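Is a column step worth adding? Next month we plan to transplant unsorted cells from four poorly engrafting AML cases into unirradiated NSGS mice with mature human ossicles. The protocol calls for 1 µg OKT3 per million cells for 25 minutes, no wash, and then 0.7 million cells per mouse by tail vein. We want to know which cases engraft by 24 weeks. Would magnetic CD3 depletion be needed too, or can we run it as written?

Best answer: Your protocol is fine without the column.

Extra depletion becomes worth trying when this kind of material has to be injected into an ossicle or a bone in NSGS mice. In that setting T cells frequently get past a short OKT3 treatment and can cause graft-versus-host disease before the AML is established. You are using the tail vein, where the same treatment keeps them under control. Whatever explains the difference between sites, you already have the route that works, and a column would cost you scarce cells.

Your antibody amount, incubation and inoculum are all appropriate, and the cells will seed the ossicles from the circulation in unirradiated animals. Something like half of poor engrafters take this way, so a few negative cases wouldn't point to a faulty procedure.

As experience varies from one lab to another, confirm control by keeping CD3 in your regular bleeds and weighing the mice. Read myeloid engraftment in the ossicles themselves, since that is where small grafts mostly sit. Go ahead with the protocol as written.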